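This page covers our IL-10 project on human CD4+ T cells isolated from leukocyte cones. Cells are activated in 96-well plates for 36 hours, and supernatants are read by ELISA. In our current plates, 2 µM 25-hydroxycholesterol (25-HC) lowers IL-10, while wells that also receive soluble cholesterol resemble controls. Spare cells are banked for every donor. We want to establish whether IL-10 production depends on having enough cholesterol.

Measure SREBP-2 target transcripts in the wells given both sterols before attributing the result to cholesterol shortage. In these cells, soluble cholesterol can lift the repression caused by 25-HC, even though feedback would predict the opposite. A complete rescue may therefore reflect loss of the inhibition.

1. Give each donor's cells four treatments: vehicle, 25-HC, cholesterol only, and 25-HC plus cholesterol. Collect RNA and supernatant from each, so that expression can be paired with secretion.

2. Quantify LDLR, HMGCS1, FDFT1 and DHCR7. Compute 2^(−ΔCt), using ΔCt = Ct(target) − Ct(reference), and divide by that donor's vehicle result, because donors start at different levels.

3. Let the double treatment decide the wording. Restored IL-10 with low transcripts suggests bypass. Restored IL-10 with restored transcripts cannot separate delivered cholesterol from resumed synthesis or neutralised 25-HC. In that case, write "Cholesterol counteracted 25-HC, and IL-10 followed expression of the biosynthesis pathway."

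4. Inhibit the pathway a second way, using an atorvastatin series centred on 5 µM, with or without 250 µM mevalonate. Reversal by mevalonate supports a need for pathway activity. Do not expect it to overcome 25-HC, which lowers enzymes beyond mevalonate too.

5. Examine the branches by comparing prenyltransferase inhibitors with the statin and adding farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol to statin wells. Expect these to be negative for IL-10, but the cholesterol rescue alone cannot rule the branches out.

6. Determine cellular cholesterol directly, since IL-10 can fall under statin without an evident drop in the total. Evidence on this is thin and does not cover 25-HC or separate membrane pools. Include delipidated serum, as external lipid may also matter.

7. State the limits. Flux requires isotope tracing, and recovery of c-Maf does not prove mediation. The reason the genes recover is unknown, so rerun the four treatments whenever the cholesterol preparation, cell type or timing changes.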